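To rank gene-editing guides, researchers can inject a target plasmid into zebrafish embryos and measure how much gets edited. DNA from whole embryos can make good guides look inactive, probably because untouched copies in the cytoplasm swamp edited ones in the nuclei. Isolating nuclei gives a fairer reading.

An antibody can mislead similarly if it binds a protein carrying either one phosphate or two. A drug that converts the double form to the single may leave the blot almost unchanged. Both measurements lump together populations with different fates, and so understate what happened.

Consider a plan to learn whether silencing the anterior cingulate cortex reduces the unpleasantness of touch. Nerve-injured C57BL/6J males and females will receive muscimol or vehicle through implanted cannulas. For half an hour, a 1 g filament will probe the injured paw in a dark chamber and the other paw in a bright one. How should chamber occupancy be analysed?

A treatment mean corresponds to the embryo extract or the blot's band, and the sexes to the populations inside it. Sparse evidence indicates that males can learn avoidance under these conditions while females do not, despite similar total time in light. The reason is unknown. Such females would dilute the effect of silencing and make the region seem unimportant. Here, though, separation cannot recover the missing answer, since absent avoidance cannot be reduced.

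The analysis must therefore begin with the vehicle animals of each sex. Divide the session into five-minute bins, plot individual trajectories, and calculate last-bin minus first-bin percent time in light. Require overall dark preference and a rise, judged from its confidence interval and the number of mice showing it. Compare muscimol and vehicle shifts in each sex that qualifies, pooling only if both qualify and agree. Present a sex that fails as inconclusive.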